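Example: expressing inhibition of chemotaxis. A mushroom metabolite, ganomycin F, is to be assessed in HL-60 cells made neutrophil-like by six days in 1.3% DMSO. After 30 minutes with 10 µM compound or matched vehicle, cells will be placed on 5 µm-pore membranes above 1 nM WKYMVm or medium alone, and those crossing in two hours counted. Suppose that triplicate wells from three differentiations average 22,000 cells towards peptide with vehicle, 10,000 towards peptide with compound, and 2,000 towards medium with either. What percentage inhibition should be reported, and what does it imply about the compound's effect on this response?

I first need to separate peptide-driven migration from background. Subtracting the 2,000 cells that cross towards medium leaves 20,000 with vehicle and 8,000 with compound.

Membrane assays were developed with primary leukocytes, and rely on cells that sense the attractant, squeeze through small pores and stay healthy. Do these cells qualify? DMSO-differentiated HL-60 cells mature unevenly, but they express formyl peptide receptors and can cross 5 µm pores. The elevenfold response shows that enough are competent, and both treatments share any immature fraction.

Could ganomycin F simply be killing them? To explain the result, it would have to disable about 60% of the cells within two and a half hours. I would then expect background migration to fall towards 800, yet it stays at 2,000. Some background could be passive passage, so a viability stain at the end is a useful confirmation, but the counts argue against substantial killing or general paralysis.

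I would report 60% inhibition of WKYMVm-stimulated migration at 10 µM, calculated as 100 × (1 − 8,000/20,000). The uncorrected figure of about 55% includes movement that the peptide did not cause. Ganomycin F therefore partially inhibits the response to this peptide while leaving basal migration unchanged. These counts do not establish whether it acts at the receptor or downstream, and one concentration does not give an IC50.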